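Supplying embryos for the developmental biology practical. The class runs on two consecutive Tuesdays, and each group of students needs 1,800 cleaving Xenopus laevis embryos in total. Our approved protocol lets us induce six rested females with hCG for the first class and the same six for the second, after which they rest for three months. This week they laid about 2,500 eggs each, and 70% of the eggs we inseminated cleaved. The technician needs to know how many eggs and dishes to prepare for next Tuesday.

Most people would allow for smaller clutches and assume that 70% will cleave again. That puts the safety margin in the wrong place. The ovary holds oocytes at every stage, and a female induced again after seven days lays about as many eggs as before. Any shortfall is more likely to be in fertilisation.

1. Write down each female's first egg count, N, and her cleavage proportion, p, from about 200 eggs. These are the basis of the forecast.
2. Expect N eggs again, but plan on a cleavage proportion of 0.65 × p. Here that means about 15,000 eggs in all, with roughly 45% cleaving.
3. For E embryos, inseminate E / (0.65 × p) eggs. We need 1,800 / 0.455, or about 4,000, whereas an unchanged rate would suggest 2,600. Set out half as many dishes again. A class that already used every egg would need more females, with the same dishes per female.
4. Draw on several females and dish their eggs separately, because clutches vary enormously and one may fail outright.
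5. Check the first cleavages promptly, while there is still time to fertilise more eggs.
6. Over several cycles, divide mean second-week cleavage by mean first-week cleavage, and use that ratio in place of 0.65. Fertilise eggs from rested females alongside, with the same sperm, so that a bad day is not blamed on the repeat induction.

The drop in cleavage is less certain than the steady egg yield, and 0.65 is deliberately cautious. It rests on limited evidence from young, well-fed adults laying into saline, so it is an extrapolation for squeezed eggs with high fertility.

Keep to the approved rest period, since a second ovulation temporarily raises stress hormone levels further than the first. Do not extend these figures to weekly induction, lifelong use or other species.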